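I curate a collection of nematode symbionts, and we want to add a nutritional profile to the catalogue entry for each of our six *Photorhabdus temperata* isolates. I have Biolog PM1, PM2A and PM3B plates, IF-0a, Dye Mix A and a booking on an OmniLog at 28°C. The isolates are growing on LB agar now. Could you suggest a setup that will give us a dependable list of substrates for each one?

A Biolog well reports substrate use only if cells can respire in the surrounding fluid, and IF-0a is reported to inhibit *Photorhabdus* growth and respiration. Your catalogue could therefore fill with false negatives.

Replace it with sterile, ammonium-free M9 containing 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8, with 1× dye. Tested *Photorhabdus* strains cannot use inorganic nitrogen, so add 0.05% w/v Casamino Acids for PM1 and PM2A. For PM3B, add 20 mM D-mannose instead, and do not rely on ammonium as a positive control.

The evidence is thin and concerns other species in the genus. Check your isolates first in both M9 and IF-0a, with mannose and Casamino Acids in each and equal dye and cell density. Paler color in IF-0a points to inhibition.

For the catalogue runs, suspend 48-hour colonies to 85% transmittance, dilute 1:100 and load 100 µL per well. Follow triplicate plates for 48 hours, and list substrates that consistently exceed the negative control as supporting respiration.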